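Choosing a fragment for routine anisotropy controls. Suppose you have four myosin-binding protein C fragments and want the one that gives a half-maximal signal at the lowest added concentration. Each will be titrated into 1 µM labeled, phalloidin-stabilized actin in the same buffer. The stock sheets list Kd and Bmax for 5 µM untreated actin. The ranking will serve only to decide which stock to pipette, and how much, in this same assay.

1. Identify what is being compared. Effects per bound molecule require occupancy measured under assay conditions, because constants from other conditions can mispredict it. This ranking concerns added concentration, so it needs no extra binding measurements.
2. Plot each response against added fragment and read off the concentration giving half its plateau. The stock-sheet constants never enter this calculation, so they cannot distort it.
3. Choose the fragment with the lowest midpoint, and take its working concentration from the same curve, which already describes your assay.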